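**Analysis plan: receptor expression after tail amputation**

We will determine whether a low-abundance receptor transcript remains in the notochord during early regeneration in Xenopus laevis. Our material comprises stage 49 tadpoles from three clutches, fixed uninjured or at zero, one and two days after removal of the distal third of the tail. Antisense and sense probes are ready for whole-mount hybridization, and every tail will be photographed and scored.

We will first establish staining conditions on healed tails. Wound closure restricts reagent entry into the notochord, so settings chosen on fresh cuts could create a false loss of expression.

Day-one and day-two specimens will receive proteinase K for 15 minutes, washes lasting 10 minutes in PBS with 0.2% Tween, and approximately 24 hours of BM Purple with levamisole. Because this schedule is not widely validated, we will pilot it, starting at 10 µg/mL enzyme and room temperature. Acceptance requires notochord signal with the blastema and wound epithelium preserved. Darkening sense controls will prompt shorter development.

Day-zero tails will serve as positive controls under both routine and extended conditions, and their saturation will not end development of the others. Some uninjured tails will be opened after fixation to test for preexisting transcript.

We will score signal as detected or undetected, without converting intensity to abundance, because access may still differ. Any gain or loss will require confirmation by hybridization on sections. Slicing previously stained whole mounts will not count as confirmation.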